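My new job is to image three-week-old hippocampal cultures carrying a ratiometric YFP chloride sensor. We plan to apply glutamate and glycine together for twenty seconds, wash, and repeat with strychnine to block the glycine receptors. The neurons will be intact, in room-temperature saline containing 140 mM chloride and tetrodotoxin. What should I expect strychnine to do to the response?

Most people would fear that blocking inhibition will set the network firing, but tetrodotoxin takes care of that.

What holds my attention is that the target does two jobs: it carries the thing I measure, and it restrains a force that drives the same thing along other paths. Remove such a target and the other paths can more than make up the loss, so subtraction no longer gives its share. Mirin poses a similar problem in DNA replication. It is used to stop a nuclease from destroying reversed forks, but possibly also steers more forks into reversing, so the number recovered can overstate the destruction.

Here, open glycine receptors admit chloride while shunting glutamate's depolarization. Strychnine removes the shunt, and every extra 10 mV raises the equilibrium chloride level by about half. In these cultures the response can nearly double, probably through influx by unblocked routes. If I were counting on a decrease, I would blame acid quenching of YFP and throw away a chloride signal.

I will therefore predict that the blocker may raise chloride, and prepare to test it. After recording strychnine alone, I will repeat the whole treatment with gluconate replacing all but about 8 mM of the bath chloride. Extra signal due to influx should vanish, whereas persistence would suggest pH or optical interference. Since substitution can itself shift pH, I will check with an indicator too. Finally, I will use current clamp to measure the voltage reached with strychnine, with the agonists, and with both.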